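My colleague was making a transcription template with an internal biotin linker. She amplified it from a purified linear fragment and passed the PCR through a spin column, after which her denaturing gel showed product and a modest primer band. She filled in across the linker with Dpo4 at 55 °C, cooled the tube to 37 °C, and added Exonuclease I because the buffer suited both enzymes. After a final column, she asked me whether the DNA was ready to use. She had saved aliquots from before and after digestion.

I would not approve this batch yet. Her gel shows that primers entered the fill-in reaction, and Dpo4 and dNTPs were still there when she cooled it. At 37 °C, primers can pair through short matches that would melt at 55 °C, and Dpo4 can extend them. The resulting dimers are double-stranded, so Exonuclease I leaves them alone, and a column may retain them along with the template.

She should run both aliquots on native and denaturing gels. A faded primer band proves little, because extension consumes primers too. The warning sign is a new band between primer and template. If she finds one, she should gel-purify or start again, since more exonuclease is unlikely to help.

Next time, she should column-purify immediately after the 55 °C step to remove polymerase and dNTPs, add ThermoPol buffer to 1X, and only then digest. Direct addition is for preparations with undetectable primers. This advice rests on qualitative observations from one laboratory, so her own gels should decide the fate of this batch.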